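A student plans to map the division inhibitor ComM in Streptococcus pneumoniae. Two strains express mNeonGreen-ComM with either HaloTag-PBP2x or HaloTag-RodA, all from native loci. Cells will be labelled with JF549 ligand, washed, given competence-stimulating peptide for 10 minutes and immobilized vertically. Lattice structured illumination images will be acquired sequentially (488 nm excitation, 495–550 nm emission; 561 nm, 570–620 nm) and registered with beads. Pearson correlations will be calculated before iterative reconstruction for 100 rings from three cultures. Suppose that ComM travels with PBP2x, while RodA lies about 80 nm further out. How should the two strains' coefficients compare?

The ComM–PBP2x strain should give the higher Pearson coefficient, with the ComM–RodA strain lower but probably still positive.

Proteins that travel together occupy the same radius and the same patches around the ring, so their intensities rise and fall together. An 80 nm radial offset is below the roughly 120 nm resolution of conventional structured illumination, so the ComM and RodA rings will overlap. Their peaks will still be displaced enough to lower the correlation, and bead registration should be accurate to well under that distance.

Leakage between channels could inflate colocalization, but there is little opportunity for it here. The images are acquired sequentially, mNeonGreen is barely excited at 561 nm, and JF549 is only weakly excited at 488 nm and emits mostly above the 550 nm cutoff. Both strains also use the same fluorophores and filters, so any trace leakage would raise both coefficients slightly without reversing their order.

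Across 100 rings from three cultures, the distributions may overlap, but the average should be higher for PBP2x.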